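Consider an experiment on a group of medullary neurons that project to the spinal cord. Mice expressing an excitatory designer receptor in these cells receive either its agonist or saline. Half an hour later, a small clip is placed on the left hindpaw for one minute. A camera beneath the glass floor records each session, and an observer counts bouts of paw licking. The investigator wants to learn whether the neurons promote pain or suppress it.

Licking counts cannot decide this, because either effect can lower them. As its response intensifies, a mouse shakes the clipped paw more, probably leaving less opportunity to lick. Heightened pain can then pass for analgesia.

Make shaking time a main outcome alongside licking. Time both during the pinch and for about five minutes after removal, checking that controls settle within that window. More shaking followed by prolonged licking indicates a heightened response, even if licking during the pinch falls. Conclude analgesia only when responding declines, no other pain behavior replaces it, and movement is normal.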